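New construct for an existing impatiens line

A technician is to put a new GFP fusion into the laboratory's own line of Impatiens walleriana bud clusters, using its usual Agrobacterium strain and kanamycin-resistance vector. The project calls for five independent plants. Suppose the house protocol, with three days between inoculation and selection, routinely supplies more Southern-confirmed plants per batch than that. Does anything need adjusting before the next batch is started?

Nothing needs adjusting. Co-culture length becomes a problem when I. walleriana bud clusters are taken off the bacteria early and yield little or nothing. One or two days gives no GFP expression, whereas six or seven gives it in roughly 30% of explants, so a laboratory starting from scratch should use six.

Here, however, three days already delivers more confirmed plants than the project requires. Those plants have passed a Southern blot, so the success does not rest on fluorescence alone. Extending the step would add three days of watching for drying and overgrowth to solve a shortage that this laboratory doesn't have.

Proceed as follows.

1. Cut the usual number of clusters from healthy stock of the same line, at the usual size. Write down the starting count.
2. Prepare the Agrobacterium carrying the new construct at the density and in the medium that the house protocol specifies.
3. Inoculate for the normal time and remove the excess suspension.
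4. Co-cultivate for three days with the customary support, temperature and lighting, checking that the tissue stays healthy.
5. Transfer the clusters to shoot induction medium with the laboratory's regular antibiotic for suppressing the bacteria and its regular dose of kanamycin.
6. Pick fluorescent shoots as they develop. Note which cluster each came from, so that shoots of a single origin aren't mistaken for separate lines.
7. Elongate and root the shoots while maintaining selection.
8. Confirm integration and independence by Southern blot, as for any other batch, and keep at least five lines for the project.
9. Enter the number of confirmed plants beside the starting count in the culture records.

A short co-culture that meets its purpose should be kept. Run the new construct on the three-day protocol as written.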